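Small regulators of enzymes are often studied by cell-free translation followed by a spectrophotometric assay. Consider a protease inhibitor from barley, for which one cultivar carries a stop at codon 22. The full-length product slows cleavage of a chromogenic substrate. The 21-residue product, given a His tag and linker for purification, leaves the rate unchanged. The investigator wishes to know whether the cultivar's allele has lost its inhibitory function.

Test the peptide without its tag before classifying the allele. At this length, even a small extension can inactivate a fully functional molecule, although the frequency of such interference is unknown. Run parallel translations of untagged wild type, the exact untagged mutant, an empty template and a null template lacking every in-frame start. Add equal volumes to the protease and normalize cleavage rates to the empty reaction. Retained activity equals (null − mutant)/(null − wild type). Values close to zero support loss of inhibition. Values around one or higher indicate retention, however inactive the fusion appeared.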